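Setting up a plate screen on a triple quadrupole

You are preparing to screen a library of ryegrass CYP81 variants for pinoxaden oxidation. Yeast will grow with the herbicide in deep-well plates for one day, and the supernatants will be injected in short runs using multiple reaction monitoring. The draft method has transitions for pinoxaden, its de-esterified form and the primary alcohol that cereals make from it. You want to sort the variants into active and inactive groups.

The customary method monitors the known plant metabolite and treats an empty channel as a dead variant. Here, that can put working enzymes in the inactive group. After a day in yeast, grass CYP81s that oxidize pinoxaden give the carboxylic acid, and the medium holds no detectable alcohol. Multiple reaction monitoring records only the transitions you request, so reprocessing the files will not recover an omitted product.

1. **Add the acid before running any plates.** Its [M+H]+ precursor is 347.160, or 29.974 Da above de-esterified pinoxaden. Retain the alcohol at 333.181 and add the aldehyde at 331.165. At unit resolution, use 347.2, 333.2 and 331.2.
2. **Run a pilot in your own strain.** Feed a few expressing cultures and an empty-vector culture, and sample near 3 and 24 hours. Acquire product-ion scans for all three precursors across the whole gradient.
3. **Build transitions from confirmed peaks.** Identify the acid by its fragmentation or with a standard, then select a quantifier, a qualifier and a retention window. Do not simply copy the alcohol's settings.
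4. **Change the scoring rule.** Put empty-vector wells on every plate. A well with P450-dependent acid is positive even if its alcohol channel is flat.
5. **Cross-check the blanks.** Cells and microsomes each miss some activities that the other detects. Prepare microsomes from any variant you intend to call inactive, and monitor the same products. Likewise, follow a microsomal blank with a day-long culture, and equalize the doses if the answers differ.
6. **Interpret controls narrowly.** Chlorotoluron turnover shows that a variant is functional, but it cannot certify a negative for pinoxaden.

Hold the library until the acid transition works, then screen with all three product channels and send blank wells forward for microsomal testing.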